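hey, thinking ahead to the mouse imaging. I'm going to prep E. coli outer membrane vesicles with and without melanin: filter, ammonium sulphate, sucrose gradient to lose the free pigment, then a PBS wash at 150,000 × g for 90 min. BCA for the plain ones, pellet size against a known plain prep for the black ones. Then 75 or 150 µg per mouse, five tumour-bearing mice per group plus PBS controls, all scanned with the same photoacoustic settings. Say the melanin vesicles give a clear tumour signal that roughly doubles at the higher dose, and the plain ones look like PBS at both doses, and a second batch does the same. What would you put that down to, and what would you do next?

Photoacoustic signal comes from absorbed light turning into heat and then a pressure wave. Melanin absorbs strongly in the near infrared, whereas vesicle lipid and protein absorb very little at the usual imaging wavelengths. The main competing absorber in a tumour is haemoglobin, and endotoxin-bearing vesicles can cause congestion or bleeding there. If that were the source, however, plain vesicles should also raise the signal. They resemble PBS at both doses.

Dosing by pellet size could weaken that control, since pigment may change packing and the amount of protein per unit volume. An error of roughly twofold is conceivable. But 150 µg of plain vesicles gives nothing while a nominal 75 µg of black ones gives a signal, so the black dose would have to be underestimated by well over twofold, and also cross a threshold for vascular damage, to explain the contrast. Extra unpigmented material would not itself absorb appreciably. The mismatch therefore limits claims about signal per microgram without plausibly creating the result.

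Free pigment could also absorb, but the gradient and wash should remove most of it. A small remnant would have to reach the tumour far more efficiently than the vesicle-associated pigment to dominate. If no melanin were arriving at all, the black groups should look like the plain ones, rather than showing a proportional dose response in two batches.

The result is best put down to vesicle-delivered melanin in the tumour, with more arriving at the higher dose. The next step is a multiwavelength time course against pre-injection scans, separating melanin's smoothly declining spectrum from oxy- and deoxyhaemoglobin and finding the best imaging time. Excised tumour, liver and spleen would then establish distribution and tolerability, while particle counts and pigment absorbance would put later doses on a firmer scale.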